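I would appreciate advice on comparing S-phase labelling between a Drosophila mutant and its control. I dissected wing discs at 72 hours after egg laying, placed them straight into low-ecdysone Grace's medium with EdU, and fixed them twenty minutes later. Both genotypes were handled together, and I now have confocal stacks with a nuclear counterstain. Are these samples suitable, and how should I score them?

Your samples are suitable. Discs this young can lose growth over many hours in culture, which is when adenosine deaminase is worth adding. Yours were fixed after twenty minutes, so that gradual slowdown is not a concern and ordinary medium is fine. With genotypes concealed, outline the same region in every disc and segment its nuclei in three dimensions. Apply one threshold rule throughout, and divide EdU-positive nuclei by total nuclei. Compare these fractions between genotypes, using each disc as one replicate, and report the difference with its confidence interval.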